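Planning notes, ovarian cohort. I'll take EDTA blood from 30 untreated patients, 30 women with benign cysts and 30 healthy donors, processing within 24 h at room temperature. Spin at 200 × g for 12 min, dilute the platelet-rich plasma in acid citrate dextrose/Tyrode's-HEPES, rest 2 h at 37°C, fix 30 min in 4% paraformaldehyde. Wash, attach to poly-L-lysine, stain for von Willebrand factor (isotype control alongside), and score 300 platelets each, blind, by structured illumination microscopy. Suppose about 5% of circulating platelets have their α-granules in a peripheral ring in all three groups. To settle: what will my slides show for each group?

Your slides record platelets as they are at fixation, so the question is whether handling creates rings along the way. Platelets from cancer patients can be more easily triggered, which could turn identical handling into a group difference. However, activation in suspension mainly draws granules to the centre and then releases their contents, giving central clumps or weak von Willebrand factor staining. Your gentle spin, calcium chelation and acid citrate all restrain activation, and fixing before attachment prevents spreading on the poly-L-lysine. To raise 5% to 15%, handling would have to create rings in about one patient platelet in ten, which is unlikely under these conditions.

The wait in EDTA also deserves thought, because platelets round up and swell in it, and the warm rest may not fully reverse this. That could change some borderline scores, but rounding doesn't itself sort granules into a ring. A false cancer signal would also need the groups to differ substantially in their delay or their response to it, so keep times to fixation similar.

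I would expect about 5% ring-pattern platelets in the cancer, benign cyst and healthy groups alike, with little staining in the isotype controls. That is about 15 of each woman's 300 platelets, with counting variation alone giving roughly 8 to 23, and no systematic separation between groups.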